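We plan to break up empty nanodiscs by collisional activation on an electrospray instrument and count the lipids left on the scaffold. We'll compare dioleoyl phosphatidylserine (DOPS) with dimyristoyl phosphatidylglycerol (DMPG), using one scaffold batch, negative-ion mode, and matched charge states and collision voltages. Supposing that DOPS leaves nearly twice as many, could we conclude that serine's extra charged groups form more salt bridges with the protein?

Unequal activation is the obvious objection, but you have matched the charges and voltages.

My concern is that you would credit one end of a molecule when both ends change. The groups with the most conspicuous bonding potential may contribute little if the partner mainly grips something else.

Your scaffold lies against the tails, and yours differ in length and unsaturation. You could therefore report salt bridges on the strength of a difference that disappears when the chains match.

That is how things stand in laser-induced liquid bead ion desorption (LILBID). DOPS leaves nearly twice as many lipids as DMPG, yet dioleoyl PG and dioleoyl phosphatidylcholine (PC) both equal DOPS. Anionic or hydrogen-bonding headgroups bring no gain, probably because the contact is mostly with tails. Retention drops with short saturated PG and with smaller scaffolds, while PC stays high for all chains tested.

Electrospray may behave differently, so check. Add dioleoyl PG and dioleoyl PC discs of the same size, and run replicates at your matched settings. If serine really adds retention, DOPS should exceed both. If all three fall within a lipid or two, drop the salt-bridge claim.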